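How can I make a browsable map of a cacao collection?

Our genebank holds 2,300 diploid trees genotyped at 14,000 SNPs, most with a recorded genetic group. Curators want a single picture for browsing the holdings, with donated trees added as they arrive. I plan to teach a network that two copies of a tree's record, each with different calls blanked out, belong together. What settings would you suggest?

Change how you make the copies, because altering alleles matters more than tuning the blanks. Blanking alone can leave several times as many new trees misclassified, and blanking more is unlikely to help. Possibly the untouched calls let the network recognize each tree without learning its ancestry.

For each copy in each batch, draw a flip rate and a blanking rate independently from Uniform(0, 0.99). At the flip rate, turn homozygotes into heterozygotes, and heterozygotes into either homozygote with equal odds. Blank afterward, then one-hot encode all four states.

Use two convolutional and three dense layers, ending in a unit-length 3D vector. Given copies a and p and another tree n, subtract (a+p+2n)/4 from each and divide by the longest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over other trees. Display the sphere in an equal-area projection.

The evidence is narrow and may not transfer to cacao. Cross both maximum rates at 0, 0.5 and 0.99 over several seeds, classifying withheld trees by their three nearest training neighbors.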